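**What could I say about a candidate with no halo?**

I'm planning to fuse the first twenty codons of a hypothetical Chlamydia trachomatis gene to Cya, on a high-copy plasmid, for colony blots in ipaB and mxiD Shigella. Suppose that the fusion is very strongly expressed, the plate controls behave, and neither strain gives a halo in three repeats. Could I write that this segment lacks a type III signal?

**Best answer**

You would be arguing from repeated silence in one assay. Repetition protects against chance failures, but if a method has a blind spot, it can miss the same case every time, with its controls looking perfect.

Colony blots have one, although its cause is unknown: some expressed fusions make no halo yet are secreted in broth. Your sentence could therefore deny a real signal. All you could report so far is "no halo detected".

Any such fusion needs a liquid test. Fractionate exponential cultures of both strains, concentrate the supernatant about 25-fold, and blot for Cya. Check that cAMP receptor protein is confined to the pellet and that ipaB releases IpaD.

With expression as strong as yours, a trace in concentrated supernatant would establish nothing. Calculate (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities, and c is the supernatant-to-pellet ratio of culture volumes loaded. At c = 25, equal bands mean only about 4% secreted. There is no validated threshold, so run known secreted and non-secreted fusions too, and claim a signal only for a clear share specific to ipaB.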